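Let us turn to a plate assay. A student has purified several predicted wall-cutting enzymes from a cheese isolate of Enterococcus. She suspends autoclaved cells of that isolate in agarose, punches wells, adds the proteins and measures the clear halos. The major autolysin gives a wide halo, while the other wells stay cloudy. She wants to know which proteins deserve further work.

A halo requires walls to fall apart, and a tightly cross-linked wall can probably survive modest cutting. She should pour plates with autoclaved cells of a less cross-linked mutant, perhaps one lacking class A penicillin-binding proteins, after confirming its higher proportion of muropeptide monomers. Keep the same background, because foreign walls may be poorer substrates. Test acid-stripped and unstripped cells separately, since losing wall polymers can boost or abolish activity. The evidence comes from one enzyme in gels, so she should include identically prepared parental plates and treat cloudy wells as inconclusive.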